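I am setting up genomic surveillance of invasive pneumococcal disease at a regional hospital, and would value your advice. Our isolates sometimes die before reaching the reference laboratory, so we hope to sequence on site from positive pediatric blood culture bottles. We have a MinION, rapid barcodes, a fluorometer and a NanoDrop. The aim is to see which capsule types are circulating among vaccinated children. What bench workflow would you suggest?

By the time a bottle signals, microbes usually account for around two thirds of its sequenceable DNA. A human DNA depletion step could thus add only about 60% to your useful yield, and it may leave impurities that cost you the flow cell. I would plan without one.

Sample 1–1.5 mL promptly, since pneumococci lyse themselves on standing. Go directly into the standard BiOstic Bacteremia extraction, with its inhibitor removal, and add no washes or host-removal spins ahead of it.

Use the fluorometer for concentration and the NanoDrop for purity. An A260/230 below 2.2 or an A260/280 below 1.8 calls for 1.8× AMPure XP beads and another reading. Set persistent failures aside, because one can spoil the run for all. Use 200 ng per barcode, and delete the children's reads computationally before typing.

I cannot vouch for these figures in pediatric bottles or for capsule typing. Start with a few cultures and a negative control, record the human fraction and pore lifetime, and check your calls against the reference laboratory's serotypes.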